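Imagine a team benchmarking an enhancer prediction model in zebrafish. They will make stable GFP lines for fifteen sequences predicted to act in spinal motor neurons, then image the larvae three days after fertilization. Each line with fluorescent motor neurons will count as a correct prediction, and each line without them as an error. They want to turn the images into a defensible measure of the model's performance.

A fluorescent motor neuron requires two things: the neuron exists with its normal identity, and the enhancer drives expression in it. A bright cell establishes both. A dark spinal cord points to the enhancer only after the first condition has been checked separately.

In young adult flies with synthetic Kenyon cell enhancers, reporter-negative lines can lack the cell marker as well. For zebrafish, that is a reason to look, with no assurance of finding the same pattern.

It follows that each dark line needs a motor neuron co-stain, such as Islet1/2, in one batch with a positive line and non-transgenic larvae. Image the full depth of the cord, and restain if other normally labelled neurons are also blank.

This yields A active lines, I dark lines with normal neurons, and U lines lacking both signals. The conservative success rate is A/(A + I + U), but only I counts demonstrated errors.

Normal marker staining would persuade me to accept the usual negative call. A reproducible gap confined to motor neurons would change my mind and justify trying an independent line. Stain first, and make no replacement fish without that result.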